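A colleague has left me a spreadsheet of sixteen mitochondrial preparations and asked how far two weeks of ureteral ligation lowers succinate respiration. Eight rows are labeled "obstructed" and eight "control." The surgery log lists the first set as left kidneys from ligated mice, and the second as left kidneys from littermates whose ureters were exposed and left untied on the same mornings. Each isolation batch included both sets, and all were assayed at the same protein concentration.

Before subtracting anything, I want to know what "control" means. If these were the opposite kidneys of the ligated mice, I would hesitate. Two weeks of extra filtration and exposure to circulating injury signals can impair mitochondria on that side as well, and any shared decline would drop out of the comparison.

The log settles it. The controls came from separate mice that had the operation without the ligature, which makes them time-matched shams. They had no obstructed kidney to compensate for or share blood with. They also went through the same isolation batches, so I can use them as they stand.

I will do the ordinary analysis for two groups. Each mouse contributes one value, and I will plot all sixteen, estimate obstructed minus control with allowance for litter and batch, and give a 95% confidence interval. I will also express the difference as a percentage of the control mean. My colleague can report that as the effect of ligation on succinate respiration in the obstructed kidney.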